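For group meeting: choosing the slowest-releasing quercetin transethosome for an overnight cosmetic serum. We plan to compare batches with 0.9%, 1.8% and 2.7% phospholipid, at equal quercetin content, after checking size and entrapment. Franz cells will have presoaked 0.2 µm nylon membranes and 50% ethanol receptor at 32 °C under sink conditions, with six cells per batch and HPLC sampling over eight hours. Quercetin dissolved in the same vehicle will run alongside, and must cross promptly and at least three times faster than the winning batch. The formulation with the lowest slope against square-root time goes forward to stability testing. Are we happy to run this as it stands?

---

Six cells per batch and sink conditions should give usable slopes. Nylon can bind quercetin, but prompt passage of the dissolved control would show that this is small. Ethanol can move back from the receptor and loosen vesicles, although wholesale disruption would tend to erase the threefold difference you require, so you would probably notice.

That control, though, only tests a membrane that has never met phospholipid. Your formulations will sit for eight hours on pores of roughly vesicle size. Deformable vesicles can lodge in them, adsorb or fuse into a lipid layer, and changing ethanol levels at the interface may encourage this. Quercetin partitions into lipid, so such a deposit could slow its passage, increasingly so with time and lipid concentration.

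Lipid concentration is the very thing you are comparing. The 2.7% batch may truly retain quercetin best, but it could also win by obstructing its membrane most. Either would give a low slope, tight replicates and a comfortable margin over the control. A straight line against square-root time would not separate them, nor would initial size and entrapment. I cannot say fouling will dominate, but it is a credible bias towards the result you will select.

I would add one check before choosing. Expose membranes in the cells to drug-free vesicles at each lipid level for eight hours, remove the donor gently, and measure dissolved quercetin passage against membranes exposed only to vehicle. If passage is unchanged, advance the slowest batch. If it falls with lipid level, these slopes alone should not pick the winner.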